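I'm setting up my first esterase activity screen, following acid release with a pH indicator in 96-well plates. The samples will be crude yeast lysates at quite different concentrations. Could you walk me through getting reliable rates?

I'd use 4-nitrophenol in weak BES buffer at pH 7.2 and follow the fall in absorbance at 405 nm. Their pKa values nearly match, making the signal proportional to acid released. Your main difficulty is that lysates add their own buffering, so equalise them first.

1. Lyse in 5 mM BES, pH 7.2, and spin until clear. Desalt any lysates already in stronger buffer. Measure protein and dilute all to the same concentration, perhaps 0.5 mg/mL.
2. Prepare a mix giving final concentrations of 5 mM BES, 0.45 mM nitrophenol and 1 mM ester, with up to 5% acetonitrile for solubility. Check the pH last, and use less ester if it turns cloudy.
3. Add 90 µL of mix to 10 µL of lysate in a clear, flat-bottomed plate, with everything at 25 °C. Shake briefly and read every 20 to 30 seconds for 15 minutes. Reverse pipetting helps avoid bubbles.
4. Run each lysate in duplicate at three dilutions, such as neat, 1:3 and 1:9. Include substrate without lysate, each lysate without substrate, and a known esterase. For recombinant enzymes, add empty-vector lysate, since yeast has its own esterases.
5. Calibrate with 0 to 50 nmol HCl per well in mix containing lysate but no substrate. This gives absorbance change per nmol of acid. If slopes differ by more than about 10% between lysates, desalt them or calibrate each separately.
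6. Fit the early linear stretch, ideally within the first 10% of substrate consumption. Subtract the background rates, divide by the calibration slope and report nmol per minute per mg protein.

Trust rates that scale with the amount of lysate. If a well is already pale at the first reading, dilute and repeat, because your best enzyme can finish early and look inactive. Drift without substrate usually means the lysate is metabolising leftover sugars, which desalting should fix.

If signals are too small, drop to 2 mM BES and recalibrate. For general esterase activity, 4-nitrophenyl acetate is simpler and more sensitive, though hits need confirming on your real ester.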